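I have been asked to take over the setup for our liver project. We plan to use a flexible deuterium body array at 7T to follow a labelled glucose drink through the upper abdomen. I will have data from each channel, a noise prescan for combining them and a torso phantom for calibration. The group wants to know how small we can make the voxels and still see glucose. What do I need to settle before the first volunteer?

Voxel size will depend on the noise floor, so I should start there. Room lighting can raise deuterium receive noise at 7T, and killing the circuit at its main breaker brings it down. That is known for a head coil in one room. My array listens at the same 46 MHz, so I should allow for it here. My instinct would be to flick the wall switch, but that probably leaves some noise.

First I need facilities to approve switching and list what else loses power. I cannot lose oxygen monitoring, ventilation, the intercom or emergency lighting. Then I will warn the volunteer, close the RF door, cut the breaker, confirm I can monitor them, run the prescan and imaging, and restore power before fetching them.

Could the switch be enough for us? I can load the phantom, run our usual equipment, shut the door, fix gain and bandwidth, and record without transmitting. Three interleaved rounds of lit, switched off and breaker off will let me compare each channel's standard deviation and spectrum.

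Unless the last two match without interference, I will keep the breaker off, including for calibration as a precaution.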